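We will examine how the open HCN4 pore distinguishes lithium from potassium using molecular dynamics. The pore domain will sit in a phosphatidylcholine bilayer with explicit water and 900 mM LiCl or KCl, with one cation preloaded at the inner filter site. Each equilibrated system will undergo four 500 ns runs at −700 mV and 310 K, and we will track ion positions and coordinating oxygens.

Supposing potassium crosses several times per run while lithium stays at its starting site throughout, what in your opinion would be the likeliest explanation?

Repeated potassium crossings would show that the modelled pore conducts, pointing to something specific to lithium. Could −700 mV be holding lithium in place? The field pulls a cation at the inner site towards the cavity and cytoplasm, lowering its exit barrier. To create a trap it would have to deform the filter, yet the same field leaves potassium moving. A physiological voltage should therefore make escape slower still.

Lithium's small radius and high charge density favour a tight shell of about four oxygens, whereas potassium exchanges its looser ligands readily. The likeliest explanation is that lithium binds tightly to filter carbonyls and retained water, with an escape time well beyond 500 ns.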